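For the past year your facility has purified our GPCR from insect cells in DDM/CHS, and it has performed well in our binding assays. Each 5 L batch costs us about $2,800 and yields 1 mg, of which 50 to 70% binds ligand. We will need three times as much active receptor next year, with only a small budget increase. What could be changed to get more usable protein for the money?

The best first step is to add a ligand during expression and purification, since stabilizing the receptor can raise both yield and active fraction. You currently pay about $4,000 to $5,600 per active milligram. Even fully active material would give only 1.4 to 2 times more, so tripling output also requires better expression or recovery.

We would start with 50 mL cultures, comparing a reversible antagonist at about 1 to 10 µM, Sf9 versus High Five cells, virus dose, and harvests at 48, 60 and 72 hours, scored by binding sites per liter. The ligand must wash out well enough for your assays.

Alongside that, we would track binding through one normal purification. Losses at extraction or during washes would favor trying LMNG/CHS and a shorter protocol, while receptor in the flow-through would call for longer binding or more resin.

If those gains fall short, terminal truncations, a BRIL fusion or stabilizing mutations can help considerably, but take months and require rechecking the pharmacology. Fewer, larger batches should also reduce labor cost per milligram.

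The biggest saving may be running any assays that don't need purified receptor on membranes, which avoids purification losses altogether. Before committing next year's budget, we would compare one improved 5 L batch against your current material.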